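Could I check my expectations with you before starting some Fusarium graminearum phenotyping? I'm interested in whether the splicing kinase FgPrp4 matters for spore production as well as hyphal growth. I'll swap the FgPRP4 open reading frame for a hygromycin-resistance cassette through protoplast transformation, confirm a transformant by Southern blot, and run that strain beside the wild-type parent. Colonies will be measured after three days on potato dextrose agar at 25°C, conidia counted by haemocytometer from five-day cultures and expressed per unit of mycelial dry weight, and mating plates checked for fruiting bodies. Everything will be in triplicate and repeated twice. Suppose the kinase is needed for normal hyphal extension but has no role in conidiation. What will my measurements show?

I start with what each measurement responds to. Colony diameter reflects hyphal extension, so it should fall. The haemocytometer count reflects both how much fungus there is and how readily it sporulates, so a slow grower could give fewer conidia with perfectly normal conidiation. Dividing by dry weight addresses that: a fifth of the mycelium making a fifth of the spores gives the same ratio. Slower growth could shift the timing of sporulation somewhat, but I wouldn't expect a large deficit from that alone. I would just make sure that the smaller mass is enough to weigh accurately.

Next I ask what else could give this picture. Transformation can introduce unrelated mutations or disturb a neighbouring gene, and a Southern blot won't reveal a point mutation. Repeats of one transformant would all share it. To change my prediction, though, such a lesion would have to substantially affect conidiation itself, which is unlikely in any one verified replacement. Complementation or a second transformant would secure the attribution for publication, but I see no reason to expect a different result.

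I also wonder whether the growth defect could be hidden. A very slow mutant gives spontaneous suppressors a strong advantage, and they would still look correct on the blot. They should show up as fast-growing sectors, so I would inoculate from the original stock and avoid those sectors.

On your supposition, I expect clearly smaller mutant colonies at three days, probably less mycelium and fewer conidia per culture at five days, and roughly wild-type conidia per unit dry weight. A real role in conidiation would instead lower that ratio. The supposition doesn't fix the mating result, because fruiting bodies come from a separate developmental process, and they could be reduced or absent without contradicting normal conidiation.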